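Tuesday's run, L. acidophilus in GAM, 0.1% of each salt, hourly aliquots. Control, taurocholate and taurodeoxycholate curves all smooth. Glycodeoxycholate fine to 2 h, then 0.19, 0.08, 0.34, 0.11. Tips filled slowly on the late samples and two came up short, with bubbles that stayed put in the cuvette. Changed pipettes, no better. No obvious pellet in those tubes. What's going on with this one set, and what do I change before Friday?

Most likely your glycodeoxycholate cultures are gelling. GAM with 0.1% of this salt can gradually set, so drop it to 0.05% for Friday. Slow tips, short volumes and trapped bubbles mean the liquid has thickened, so those ODs don't measure growth, and no blank will correct them. The mechanism is uncertain, though acidification or deoxycholate released by bile salt hydrolase may contribute. The taurine conjugates can stay at 0.1%.

The runner-up is DNA from lysed cells, since glycodeoxycholate is the most toxic of these salts and lysates are viscous too.

You can check before Friday:

- Hold GAM with 0.05% and 0.1% glycodeoxycholate at 37°C for a full run, with and without cells, tilting and pipetting hourly. Thickening without cells implicates the medium itself.
- Acidify sterile GAM containing 0.1% glycodeoxycholate to about pH 6.5, 6.0, 5.5 and 5.0, hold it at 37°C for an hour or two, then cool and pipette it. Thickening implicates the salt, although a negative doesn't exclude deconjugation.
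- Once a culture thickens, measure its pH and split it three ways. Bring one part to pH 7.5 to 8 with NaOH, give another DNase I with magnesium, and add water to the third. Thinning with alkali points to bile gel, and thinning with DNase points to lysis.

For Friday, I'd make these changes:

- Use 0.05% glycodeoxycholate, or less if that thickened too. To compare toxicity directly, also run every salt at 1 mM.
- If acid triggered thickening, buffer every condition, including the control, with 100 mM MOPS at pH 7.0, and record the final pH. This may also reduce toxicity, so compare only within that run.
- Read samples promptly while warm, since cooling encourages gelling.
- To measure killing, plate the glycodeoxycholate set and control at 0, 2, 4 and 6 hours. Use a separate 1 mL culture for each point and add 9 mL of warm PBS to the whole thing, checking that it disperses fully.

If you need 0.1% or more, determine the MIC on MRS agar instead, testing 0.1 to 0.75% anaerobically for five days. Keep Tuesday's other curves, but replace the glycodeoxycholate one.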